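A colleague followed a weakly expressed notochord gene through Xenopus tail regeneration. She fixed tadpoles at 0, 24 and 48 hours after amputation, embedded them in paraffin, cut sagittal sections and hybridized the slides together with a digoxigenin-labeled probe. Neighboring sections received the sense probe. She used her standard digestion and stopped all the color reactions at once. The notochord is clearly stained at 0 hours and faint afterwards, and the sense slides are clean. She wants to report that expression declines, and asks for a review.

Reagents penetrate a closed notochord poorly, so its staining depends on whether they have a way in. This matters when tails are hybridized whole. A fresh stump is open, but wound epithelium covers it within a day, and the signal can fade even though the transcript remains. Whole mounts therefore need conditions established on healed tails, with 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole.

Here, however, the tails were sectioned before they met the probe. The blade exposed the inside of the notochord at every time point, so healing cannot have kept reagents out of the later samples. Had she stained whole tails and sectioned them afterwards, the concern would remain. Her standard protocol is appropriate, and longer digestion would only risk damaging the sections.

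She can finish the analysis in the usual way:

1. Select sections that pass through the notochord, and compare regions at the same distance from the amputation plane.
2. Confirm that the sections are equally thick and that the tissue has stayed on the slide.
3. Read each antisense section beside its sense neighbor, so that pigment and background are not scored as signal.
4. Photograph all time points with the same illumination and exposure.
5. Score several animals per time point, preferably with the labels hidden, and count each tadpole as one replicate.
6. Describe the change qualitatively, since the depth of a color precipitate does not give a fold change.

If the pattern holds across animals, her reading is sound. She should report that notochord expression is lower at 24 and 48 hours than immediately after amputation, and state in her methods that hybridization was performed on sections.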